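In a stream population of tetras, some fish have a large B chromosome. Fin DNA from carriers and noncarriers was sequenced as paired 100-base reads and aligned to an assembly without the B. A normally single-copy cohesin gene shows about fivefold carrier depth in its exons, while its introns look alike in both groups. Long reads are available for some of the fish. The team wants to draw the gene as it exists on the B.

The usual approach is to draw only the amplified segments and call the result a retrocopy. Its flaw is assuming that every extra segment yields reads that align. Old duplicates can retain conserved exons while their introns diverge beyond short-read recognition. Conservation can end abruptly near splice sites, so sharp edges do not settle the matter.

Let k be the number of extra copies of a segment and m the fraction of their reads that map. Carrier depth is proportional to 2 + km and noncarrier depth to 2, giving R = 1 + km/2. An intron ratio of one means only that k or m is near zero. The steps follow from needing to tell which.

1. Scale each fish's depth by its genome-wide mean, then compute R separately for exons and introns. Exonic m is near one, so k ≈ 2R − 2, about eight here. Check noncarrier coverage, because a weak denominator inflates R.

2. Raise intronic m by using long reads with a genomic aligner. Excess over noncarriers across exons and introns, with many more intronic variants, indicates complete duplicates. This suggests age and purifying selection on exons without proving function.

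3. Allow for the opposite loss. Standard NGM-LR or BLASR settings can miss reads lacking introns. Realign candidates, including clipped and unmapped reads, with splice-aware GMAP, where direct exon joins support a retrocopy. Run this separately, as it can leave most ordinary genomic reads unmapped.

4. For fish with only short reads, seek carrier-specific exon-exon junctions. Assemble clipped ends and unmapped mates to see whether they enter the next exon or a divergent intron, since clipping alone fits both. These checks rest on reasoning, whereas comparing read types has been demonstrated.

5. Draw a structure only if it explains every alignment and recurs among carriers. Otherwise report amplified exons compatible with either structure.

Both errors are known from examples in just one fish group. Their frequency and the divergence required are unmeasured, so let the tetra reads decide.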